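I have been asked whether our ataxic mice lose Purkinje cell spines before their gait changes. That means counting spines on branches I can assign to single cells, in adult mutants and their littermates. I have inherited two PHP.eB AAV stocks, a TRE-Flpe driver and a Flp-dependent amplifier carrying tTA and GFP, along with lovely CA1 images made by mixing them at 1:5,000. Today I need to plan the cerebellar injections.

That CA1 recipe could leave me nothing to count. Labelling starts with leaky Flpe expression, which varies between cell types, and Purkinje cells need roughly 30–300 times more driver than hippocampal neurons. I will start at 1:30 driver to amplifier, by genome copies. Evidence for that figure is thin, so I will pilot 1:10, 1:30 and 1:100 and choose whichever gives separable arbors. The amplifier stays at about 60% of every mixture, and only the driver changes. Diluting everything is risky because switching on falls nonlinearly with viral genomes per cell.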